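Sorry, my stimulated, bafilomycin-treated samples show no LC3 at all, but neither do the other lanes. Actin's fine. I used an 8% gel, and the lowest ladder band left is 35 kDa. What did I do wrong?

You almost certainly ran LC3 off the bottom of the gel. LC3-I migrates at about 16 to 18 kDa and LC3-II at 14 to 16 kDa, so both were gone if your lowest remaining marker is 35 kDa. Actin, at 42 kDa, stayed on. Reprobing won't help, but your leftover lysates should be fine.

For the rerun:

1. Load 20 to 30 µg per lane on a 15% or 4 to 20% gel. Stop with the dye front about a centimeter from the bottom and the 10 kDa marker still on the gel.
2. Transfer to methanol-activated 0.2 µm PVDF in buffer with 20% methanol and no SDS. About 60 minutes at 100 V in a cold tank is enough.
3. Check that the 10 and 15 kDa markers transferred, then cut at about 25 kDa to probe actin and LC3 separately.
4. Block in 5% milk and incubate with anti-LC3B overnight at 4 °C, typically at 1:1,000.

Bafilomycin should strengthen the lower band, LC3-II. If everything is still blank, stain with Ponceau on the next transfer to confirm that small proteins are retained, and test a fresh antibody aliquot on lysate from cells given 50 µM chloroquine overnight. Rerun soon and avoid repeated thawing, because LC3 keeps poorly in lysates.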